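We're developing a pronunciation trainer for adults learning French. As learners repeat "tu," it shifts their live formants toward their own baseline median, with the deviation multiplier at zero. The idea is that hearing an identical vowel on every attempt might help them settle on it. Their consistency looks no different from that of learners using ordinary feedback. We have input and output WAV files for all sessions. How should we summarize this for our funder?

Check that the vowels really were identical before writing that. A live shifter relies on imperfect estimates and filters, and its errors can be sizable next to ordinary differences between repetitions. Zero can leave roughly half the deviation. That figure has narrow support and may not carry over to learners or your software, but your WAV files can answer the question.

Reanalyze both sets with an independent formant tracker, averaging over 40–60% of each vowel. Convert F1 and F2 to cents using 1200 × log2(F / median), where the median is that learner's offline baseline for the same vowel and window. Take the root of their summed squares as each attempt's distance. For each learner, divide mean output distance by mean input distance. Unaltered feedback should give about 1. Look over the tracks too, because measurement mistakes and fixed offsets can raise the ratio.

Give the funder those ratios, and say that this much reduction produced no detectable benefit. Unless the ratios are near zero, your idea about identical vowels remains untested.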